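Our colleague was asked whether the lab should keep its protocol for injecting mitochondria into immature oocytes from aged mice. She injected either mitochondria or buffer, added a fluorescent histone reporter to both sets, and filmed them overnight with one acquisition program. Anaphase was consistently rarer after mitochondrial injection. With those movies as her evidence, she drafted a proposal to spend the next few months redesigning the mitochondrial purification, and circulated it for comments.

Postpone the redesign until both kinds of oocyte have been scored without filming. A shared acquisition program removes imaging stress from the comparison only if the groups tolerate it equally. If added mitochondria lower that tolerance, a preparation that is harmless in the incubator could look damaging every night. Whether they do is untested here, and the following check will show it.

1. Compare the filmed buffer group with the lab's normal incubator maturation rate for mice of this age. A lower rate points to imaging or handling stress. A normal rate still leaves the question open.

2. Make four groups from every batch: mitochondria filmed, buffer filmed, mitochondria unfilmed and buffer unfilmed. This is the essential step. Match the reporter, injection volume, medium and timing.

3. Count polar bodies in all four at the same hour. Prepare chromosome spreads too, since an oocyte can extrude a polar body without segregating its chromosomes.

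4. Subtract the proportion dividing after mitochondrial injection from the proportion after buffer, separately for filmed and unfilmed cells. The filmed deficit minus the unfilmed deficit estimates how much depends on imaging. For its approximate standard error, calculate p(1−p)/n for each group, add the four values and take the square root. Here p is the proportion dividing and n is the group size. See whether the batches agree.

5. Let the unfilmed deficit decide the proposal. If a meaningful one remains, the injection itself impairs division and the protocol deserves work. If it vanishes, with a confidence interval that excludes a meaningful loss, report a failure that depends on imaging. A wide interval calls for more oocytes.

6. If imaging is implicated, leave some oocytes on the stage unilluminated to distinguish light from chamber conditions. Lower the exposure or fix the chamber, then verify that division returns.

She can skip the extra groups if records from oocytes that were never filmed already show a similar deficit.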